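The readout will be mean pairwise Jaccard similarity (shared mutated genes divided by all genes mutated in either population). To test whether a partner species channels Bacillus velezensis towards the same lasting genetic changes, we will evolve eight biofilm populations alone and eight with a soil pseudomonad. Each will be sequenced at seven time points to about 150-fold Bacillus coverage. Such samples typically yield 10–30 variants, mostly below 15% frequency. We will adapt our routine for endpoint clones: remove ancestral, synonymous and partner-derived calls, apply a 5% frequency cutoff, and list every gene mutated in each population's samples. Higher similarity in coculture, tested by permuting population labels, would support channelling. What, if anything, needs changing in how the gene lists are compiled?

For your comparison to work, a gene on a list has to represent a real mutation, be detected equally well in both treatments, and reflect a lasting change.

Your filters deal with the main false signals, particularly ancestral differences and pseudomonad reads. Matching Bacillus coverage gives both treatments similar sensitivity, and permuting whole populations respects the fact that pairwise similarities are not independent.

Whether the changes last is less secure. In an endpoint clone, every mutation belongs to a lineage that survived to the end, so listing everything is reasonable. Pooling seven population samples loses that guarantee. A variant seen once at 6% and never again would count just as much as one that fixed. Since most of your variants are below 15%, such minor or transient calls could make up most of each list. The cutoff offers little protection, because 5% is only seven or eight reads, and a variant hovering at 3% has seven chances to cross it by sampling alone.

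Would this merely add noise? It could also bias the comparison. Suppose two populations fix mutations in the same three genes. With five private transient genes each, their similarity is 3/13, or 0.23, whereas with twenty each it is 3/43, or 0.07. The lasting changes are identical. If the partner reduces Bacillus population size or alters biofilm structure, it could change the number of transients and so create or hide apparent channelling. Permutation would not rescue you, because it would be detecting a real treatment difference in the wrong quantity.

Using only the final sample would remove extinct variants but keep newly arisen ones. Requiring fixation would go too far, since biofilms can maintain coexisting lineages. Your time series lets you ask about persistence directly.

I would therefore keep your filters and permutation test, but build the lists from variant trajectories. Include a gene only if a variant in it is above 5% at both of the last two time points and has reached a clearly established frequency, say 20%, at some point. The exact threshold is a judgement, so fix it before comparing treatments, and report list sizes beside the similarities, since short lists make Jaccard values unstable.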